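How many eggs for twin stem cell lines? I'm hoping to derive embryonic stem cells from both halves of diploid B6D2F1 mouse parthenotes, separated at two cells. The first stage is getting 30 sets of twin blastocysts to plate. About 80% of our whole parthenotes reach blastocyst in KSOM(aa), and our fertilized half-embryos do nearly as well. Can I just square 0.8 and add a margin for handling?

No, because that 0.8 belongs to different embryos. Parthenote halves can mostly fail in KSOM(aa) while whole parthenotes and fertilized halves look fine, and a handling margin won't cover that. Squaring also assumes that sisters succeed independently.

Buy a single-step human IVF medium. I'd begin with SAGE 1-Step and run Global beside it. Share each activation between them until each has around 25 separated pairs, keeping some whole parthenotes as controls. Separate within five hours of cleavage, give every cell its own 75 µL round-bottomed well, and score at 72 hours. Looking alive after separation tells you little.

Count directly the fraction of pairs that make two blastocysts, and use its lower confidence bound as q. Your egg number is 30/(a × s × q × r), with a the diploid 2-cell fraction, s the fraction of pairs surviving separation, and r the fraction recovered for plating. Derivation losses come on top.

This warning comes from a single lab's homemade KSOM(aa) and B6C3F1 eggs. Your strain is untested, so include your current medium if you'd like to keep it.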